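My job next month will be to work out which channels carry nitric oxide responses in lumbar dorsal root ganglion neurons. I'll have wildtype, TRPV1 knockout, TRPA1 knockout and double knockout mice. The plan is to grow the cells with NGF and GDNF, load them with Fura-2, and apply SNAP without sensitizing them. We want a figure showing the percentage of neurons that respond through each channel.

Above all, I need wildtype coverslips with each channel blocked acutely. I'll use 1 µM BCTC for TRPV1 or 100 µM AP-18 for TRPA1, beginning three minutes ahead of SNAP. Genotypes alone would mislead me, because in cultures like these, deleting TRPV1 takes away nearly all the slow TRPA1 responses along with the fast TRPV1 ones. BCTC should leave about two thirds of the slow responders, and AP-18 almost none.

Mustard oil won't warn me, since 0.5 mM still activates plenty of TRPV1 knockout neurons. Extra fields may just add background. Perhaps TRPA1 needs ongoing TRPV1 activity for its upkeep, but that's unproven, and my design doesn't depend on it.

For each recording, I'll give 3 mM SNAP for five minutes and call onsets within about a minute fast and later ones slow.

Labs using different agonists get different results, so I should see what our cells do before committing the colony. My pilot will cover wildtype, wildtype with BCTC, and TRPV1 knockout cultures, scored for both response size and responder number. BCTC must silence capsaicin responses completely, and adding AP-18 on top should bring SNAP responses down to the double knockout level.

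If I want slow responses in cells without TRPV1, ten minutes in 100 µM forskolin plus 50 µM m-3M3FBS beforehand brings them back in roughly one neuron in ten. That arm needs vehicle-treated cells of the same genotype and pretreated double knockouts. It will show that TRPA1 can respond without its partner, though it won't tell me why the response went missing.

Where drug and deletion match on size and number, I'll read the knockout normally. Where a response disappears with deletion but survives BCTC and yields to AP-18, it goes in the TRPA1 bar of the figure.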